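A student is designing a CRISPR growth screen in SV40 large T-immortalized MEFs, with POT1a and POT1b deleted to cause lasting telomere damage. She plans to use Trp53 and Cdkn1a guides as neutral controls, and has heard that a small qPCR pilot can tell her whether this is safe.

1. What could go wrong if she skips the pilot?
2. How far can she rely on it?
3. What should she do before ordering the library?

1. Her neutral guides could affect growth. Despite large T, MEFs induce Cdkn1a and other p53 targets and stop proliferating after TRF2 deletion. POT1 loss may well do likewise.

2. A joint rise shows that the targets respond. It does not establish full p53 strength or predict guide enrichment.

3. She should confirm both deletions and, while damage persists, measure Cdkn1a, Mdm2 and Gdf15 in triplicate against undamaged and, if she uses Cre, Cre-only controls. If they rise together, she should score Trp53 and Cdkn1a as candidates and normalize to guides targeting harmless sites.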